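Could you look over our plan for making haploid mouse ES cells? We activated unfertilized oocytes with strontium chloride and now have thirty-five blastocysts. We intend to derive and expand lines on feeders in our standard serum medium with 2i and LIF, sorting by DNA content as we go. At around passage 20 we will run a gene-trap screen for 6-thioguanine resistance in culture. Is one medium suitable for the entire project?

Yes, your standard medium is suitable. A change of medium matters when haploid cells come from sperm and must retain paternal H19 and IG-DMR methylation to produce mice. Those lines are kept with a Src inhibitor, CHIR99021 and LIF, and leave serum after one or two passages because the marks otherwise fade. Your embryos came from activated oocytes, so they never carried those paternal marks, and your resistance screen does not require them.

Remove the zonae, plate the blastocysts on feeders and expand the outgrowths as you planned. Sort for haploid cells once you have enough, then repeat every few passages, because the cultures will spontaneously become diploid. Freeze early stocks of several lines and check their karyotypes and mycoplasma status.

Before the screen, establish a 6-thioguanine kill curve under the conditions you will use for selection. Sort again shortly before mutagenesis, since a second intact allele can hide a recessive mutation. Include an unmutagenized control to measure spontaneous resistance, and confirm candidate genes with independent knockouts.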